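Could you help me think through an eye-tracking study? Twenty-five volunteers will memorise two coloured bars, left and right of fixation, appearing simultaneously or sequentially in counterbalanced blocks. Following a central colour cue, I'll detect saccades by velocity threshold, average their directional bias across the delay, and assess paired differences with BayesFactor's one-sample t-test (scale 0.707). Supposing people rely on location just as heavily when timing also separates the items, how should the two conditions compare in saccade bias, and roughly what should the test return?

The two conditions should show about the same saccade bias towards the cued bar's former location, and the test should most likely give modest evidence for no difference. Expect a BF01 of roughly 3 to 4.7, which BayesFactor will print as a BF10 of about 0.2 to 0.33.

The bias arises because selecting an item in memory shifts attention towards where it was, tilting small saccades in that direction. If location is used just as heavily after sequential presentation, that pull should be equally strong, typically appearing around 200 to 600 ms after the cue. Averaging across the whole delay will dilute this brief effect, but it does so in both conditions, and counterbalancing spreads practice and fatigue evenly between them.

The size of the Bayes factor is limited by your sample and prior. With 25 paired differences and a scale of 0.707, even a t of exactly zero gives a BF01 of only about 4.7, and a t of 1 gives about 3. If there is truly no difference, roughly two experiments in three will land in that range. Most of the rest will be inconclusive through sampling noise, and very few will clearly favour a difference.

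Report each condition's bias against zero alongside the paired comparison and its credible interval. Two clear biases with a BF01 near 4 would be about as good a match to your supposition as this design can deliver.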